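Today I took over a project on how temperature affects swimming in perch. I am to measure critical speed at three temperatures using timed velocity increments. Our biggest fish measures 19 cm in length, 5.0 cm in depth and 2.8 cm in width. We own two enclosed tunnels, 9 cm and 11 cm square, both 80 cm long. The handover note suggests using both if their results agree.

Agreement would tell me little. Treating the body as an ellipse, I get A = π × depth × width / 4 = 11 cm², which blocks about 14% of one tunnel and 9% of the other. Both could depress performance similarly. Even the larger, though within the accepted 10% and wider than the tail sweep, might read 20 to 25% low, because cramped fish face locally faster water and resort to repeated bursts. The standard blockage formula would leave roughly four fifths of that error.

What I need is a wider section. Using side = √(A/b), I get 24 cm for b = 0.02 and 15 cm for the precautionary ceiling of 0.05. I will request 24 cm. The present length is enough, as it exceeds four body lengths.

Perch are shaped differently from the juvenile carp behind this guidance, and nothing establishes 5% as harmless. If I only get 15 cm, I will borrow a tunnel near 2% and compare matched fish under one protocol, calibrating both. I will also film from overhead for surging and a plateau in tail amplitude.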